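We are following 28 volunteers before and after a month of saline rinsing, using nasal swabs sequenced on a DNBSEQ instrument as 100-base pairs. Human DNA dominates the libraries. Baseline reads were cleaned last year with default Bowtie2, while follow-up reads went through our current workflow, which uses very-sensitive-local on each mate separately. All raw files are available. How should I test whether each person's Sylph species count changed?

Reprocess both visits first. The workflow change alone could erase around two-thirds of detected species with little shift in composition, and pairing by volunteer cannot cancel it. DNBSEQ reads face the same alignment rules as other short reads.

Run every raw library against T2T-CHM13 with both default end-to-end and unpaired very-sensitive-local settings, discarding pairs if either mate maps. After identical profiling, measure the filter's effect as 1 − (sensitive count / default count). Then perform your paired test within each filter and report both, trusting a change only if it holds under each.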